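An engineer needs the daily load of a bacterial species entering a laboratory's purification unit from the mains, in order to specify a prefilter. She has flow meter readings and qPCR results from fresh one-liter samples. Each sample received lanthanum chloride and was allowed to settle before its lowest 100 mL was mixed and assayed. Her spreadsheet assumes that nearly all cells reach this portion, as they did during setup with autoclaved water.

Suppose that a fraction p of the cells settles with the flocs, while the rest remain evenly suspended. Keeping a fraction f of the volume then collects:

E = p + (1 − p)f

The spreadsheet assumes that E is near 1. In non-autoclaved tap water, however, p can approach zero, leaving E = f = 0.1. The load would then be understated about tenfold.

To raise p, resample and dissolve sodium bicarbonate to 20 mM (1.68 g per liter) before adding LaCl₃ to 0.2 mM. Mix for 20 minutes and settle for 60. Changing pH within 7 to 9 does not raise capture. Limited alkalinity is the probable, unproven explanation.

Since p varies with species and few supplies have been examined, measure E in spiked, fresh mains water from the concentrations and volumes of both phases:

E = C_floc V_floc / (C_floc V_floc + C_supernatant V_supernatant)

Aim for more than 0.6. This ratio ignores extraction losses, so also measure overall recovery R against a directly extracted spike. With C expressed in cell equivalents, it follows that:

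Daily load = daily flow × C_floc V_floc / (R × sample volume)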